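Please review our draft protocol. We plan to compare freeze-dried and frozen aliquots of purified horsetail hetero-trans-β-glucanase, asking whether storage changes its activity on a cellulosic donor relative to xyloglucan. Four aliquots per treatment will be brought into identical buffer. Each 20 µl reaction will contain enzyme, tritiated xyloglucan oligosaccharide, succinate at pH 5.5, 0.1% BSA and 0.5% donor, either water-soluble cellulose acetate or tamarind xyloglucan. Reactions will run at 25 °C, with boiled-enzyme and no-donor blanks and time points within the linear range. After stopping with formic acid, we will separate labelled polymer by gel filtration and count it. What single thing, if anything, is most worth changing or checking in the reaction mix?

We are measuring a ratio of two activities, so we should look for something in the mix that could shift that ratio differently in freeze-dried and frozen enzyme. Carryover of salts or protectants would be an obvious route, but all aliquots go into identical buffer. Succinate at pH 5.5 and 25 °C are suitable, mild conditions for this plant wall enzyme.

Next we consider the BSA. Dilute purified enzyme can be lost on tube walls or polymer surfaces, which could masquerade as storage damage, and carrier protein protects against that. Albumin does have weak esterase-like activity, so we might worry about it stripping acetyl groups from the cellulose acetate and making the donor insoluble. However, that activity mainly concerns activated aryl esters, and sugar acetates should be stable through a short incubation at pH 5.5. We have good reason to keep it.

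Then we look at the donors. Water-soluble cellulose acetate is a substituted stand-in for cellulose, and 0.5% need not saturate the enzyme equally with both polymers. The ratio therefore describes these substrates at this concentration. Both storage groups meet the same substrates, though, so the comparison remains valid. Differences in viscosity are likewise shared between groups, while substantial donor depletion or product breakdown would show up as curvature in the time courses.

Finally, we ask whether counts could appear in the polymer fraction without transglycosylation. Xyloglucan binds cellulose, but short oligosaccharides bind poorly, and any label carried through the column by the soluble donor would also appear in the boiled-enzyme blank. The no-donor blank covers label associated with protein or with donor contaminating the enzyme preparation.

None of these leaves a material risk of creating or hiding a storage effect. We would change nothing in the reaction mix and run the protocol as drafted.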